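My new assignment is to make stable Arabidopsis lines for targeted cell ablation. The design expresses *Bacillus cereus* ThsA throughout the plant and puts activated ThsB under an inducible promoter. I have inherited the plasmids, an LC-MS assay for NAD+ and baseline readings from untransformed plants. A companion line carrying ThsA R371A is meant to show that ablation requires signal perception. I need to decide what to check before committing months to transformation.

The companion line worries me most. R371A alters the SLOG pocket, and that domain seems to keep the NADase shut as well as detect the signal. If the mutant is active unprompted, I could lose the strong expressers and recover only weak or silenced lines. They would look healthy, and I would mistake them for good controls.

My deciding comparison is therefore mutant against wild type, with no producer, in Arabidopsis. Leaving out the inducer is insufficient because promoters leak. The evidence for autoactivity is confined to overexpression in *Nicotiana benthamiana*, so I cannot assume either outcome.

I will first check the plasmids in *eds1 N. benthamiana*. R371A, wild type, N112A, the R371A/N112A double mutant, empty vector and constitutive SARM1 each go in alone, then with the glycine-loop activated ThsB, then with its catalytic-glutamate mutant. I will start at OD600 0.4 each, topped up to 0.8 with empty vector, and dilute ThsB until it causes no depletion or death itself. That may mean going under 0.01. I will sample NAD+ around 40 hours, track leakage from day three and score death on day five or six. The double mutant should neither deplete nor kill.

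Next I will make the ThsA variants inducible in producer-free *eds1* Arabidopsis, so that toxic alleles can be recovered, and work out the timing afresh. At matched protein levels, lower NAD+ than wild type means autoactivity. I will write "signal-blind" only if basal activity is not elevated and introducing active ThsB adds nothing. Readings near the LC-MS floor mean I must reduce expression before deciding.

Meanwhile, I will build the real controls around N112A for catalysis and wild type with dead ThsB for signal dependence. Another pocket mutant could be just as active. If the mechanism matters later, purified enzyme with and without leaf extract could help distinguish lost restraint from activation by plant metabolites.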